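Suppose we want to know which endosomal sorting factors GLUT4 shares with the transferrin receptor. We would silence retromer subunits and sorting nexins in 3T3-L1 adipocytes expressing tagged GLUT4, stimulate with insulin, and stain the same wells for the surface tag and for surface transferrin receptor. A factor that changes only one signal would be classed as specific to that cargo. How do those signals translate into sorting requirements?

To a first approximation, surface staining is S = k × T × f, where T is total cargo, f is its fraction at the surface, and k is staining efficiency. Dividing knockdown by control, with k constant, gives:

relative f = relative S / relative T.

We therefore need total as well as surface measurements.

Using the tag adds an assumption, that relative f is the same for tagged and endogenous GLUT4. Yet in at least one 3T3-L1 line, the reporter largely misses knockdown effects on endogenous surface GLUT4, despite modest overexpression, similar fractionation and intact Akt inhibitor sensitivity. Transferrin receptor responds about equally in both lines. A shared factor could thus appear specific to transferrin receptor.

To test the assumption, give both lines non-targeting, Rab10 or Trarg1 siRNA on one plate, with and without 100 nM insulin, three times. Provided transferrin receptor responses match, equal falls in GLUT4 surface/total permit provisional reporter use, with important negatives retested in parental cells.

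Here every claim of specificity rests on a negative. We will therefore classify the factors in parental cells, using live LM048 staining and total GLUT4 alongside transferrin receptor.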